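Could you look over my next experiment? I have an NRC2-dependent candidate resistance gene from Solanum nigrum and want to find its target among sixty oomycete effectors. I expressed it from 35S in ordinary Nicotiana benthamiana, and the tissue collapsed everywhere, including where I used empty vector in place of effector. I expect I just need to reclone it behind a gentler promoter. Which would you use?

Test the helpers before recloning. Your sensor may be triggering N. benthamiana's NRCs by itself, which can continue at lower expression. First, infiltrate it alone into nrc2/3/4 plants, where survival would implicate those helpers. Next, try S. nigrum NRCs in that knockout, beginning with NRC2. Keep one that is harmless both alone and with your sensor, but works with an established sensor and effector pair. Finally, repeat the screen with sensor, chosen helper and one effector per spot, including a control without effector. Stay in the knockout, because wild type retains the troublesome helpers.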